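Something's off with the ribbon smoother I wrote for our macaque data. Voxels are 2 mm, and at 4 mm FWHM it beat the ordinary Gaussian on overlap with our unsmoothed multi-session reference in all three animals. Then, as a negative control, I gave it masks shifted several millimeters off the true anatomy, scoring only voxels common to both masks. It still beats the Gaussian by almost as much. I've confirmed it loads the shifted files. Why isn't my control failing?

Most likely your smoother wins by smoothing less. Any thin mask, right or wrong, leaves fewer voxels to average at the same FWHM, especially with voxels about as thick as the cortex, and an unsmoothed reference rewards less blur.

To check, match on noise reduction, since even measured FWHM can hide this. Smooth unit-variance white noise with each method and mask. The effective number of voxels averaged is N = 1/output variance. Sweep from 0 to 6 mm and plot overlap against median N, keeping the scoring voxels and number of suprathreshold voxels fixed and the tested runs out of the reference. Real noise is spatially correlated, so compare residual variance too.

If a narrower Gaussian catches up, weaker averaging explains the win. Anatomy is helping only if the true mask beats both alternatives at matched N. If nothing beats no smoothing, yours just degrades overlap less.

The control may also be weak, because the shared voxels favor places where the shift runs along the ribbon or lands on another bank. Check how much kernel weight there still falls on gray matter. If it's most, try other shift directions, or simulate known activations on one bank and measure leakage.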